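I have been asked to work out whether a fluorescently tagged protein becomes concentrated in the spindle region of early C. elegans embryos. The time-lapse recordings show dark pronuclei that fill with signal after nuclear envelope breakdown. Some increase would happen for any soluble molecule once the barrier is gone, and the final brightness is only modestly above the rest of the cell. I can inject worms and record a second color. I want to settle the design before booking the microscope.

My answer will depend mostly on what I use to represent passive entry. Size-matched dextran comes to mind because it is standard for nuclear permeability, but it accumulates in the spindle region after breakdown. Different sizes do so almost simultaneously. Polyethylene glycol (PEG) does not accumulate, so I should settle chemistry before size.

A reference enriched f-fold lowers my result f-fold. Proteins such as dynein reach only about one and a half times the starting intensity, so I could lose nearly everything.

1. I'll obtain nonreactive rhodamine-PEG large enough to stay outside intact pronuclei. Since PEG is bulkier than folded protein, I'd try 20–40 kDa for a 70 kDa target.
2. I'll inject the gonad and wait at least three hours.
3. I'll image the tracer alone. Its spindle-to-cytoplasm ratio should begin low and finish near one. If it goes clearly higher, I'll change the dye or polymer.
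4. I'll compare its plateau with free GFP in separate embryos. GFP enters intact nuclei, so it checks only the final level.
5. I'll record protein and tracer together, align movies by tracer entry, and measure mean spindle intensity, S(t), with bright centrosomes masked.
6. For each channel, I'll compute N(t) = S(t)/B, where B is mean embryo intensity before pronuclear growth. If those frames are missing, I'll use concurrent cytoplasm for both.
7. I'll plot both curves and, after the tracer plateaus, compute E(t) = N_protein(t)/N_PEG(t). Values above one indicate enrichment. A dynein-like protein should peak roughly two to four minutes after breakdown.
8. I'll report N with E and revisit the tracer if they differ much.

The evidence for the polymer difference is slim, and its cause is unknown. The PEG size and the division are reasoned choices, which makes my own controls essential. Even a convincing excess over PEG won't prove specific binding, since dextran accumulates too.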